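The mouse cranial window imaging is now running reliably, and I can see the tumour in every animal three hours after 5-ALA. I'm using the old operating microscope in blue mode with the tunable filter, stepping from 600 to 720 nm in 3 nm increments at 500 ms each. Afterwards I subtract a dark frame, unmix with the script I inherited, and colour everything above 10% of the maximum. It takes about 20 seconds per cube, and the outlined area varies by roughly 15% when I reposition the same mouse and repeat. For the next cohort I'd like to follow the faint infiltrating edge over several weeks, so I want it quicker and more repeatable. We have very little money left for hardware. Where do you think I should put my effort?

I'd put your effort into the threshold first, then positioning and fewer bands. A cutoff at 10% of maximum ties the edge to the brightest pixel, so it shifts with repositioning and will hide faint infiltration as the core brightens.

- Threshold against controls. Divide PpIX amplitude by a stable fluorescent reference imaged each session, then cut at about three standard deviations above the mean of tumour-free, 5-ALA-dosed brain. Also require each pixel's amplitude to clearly exceed its fit uncertainty, since detection limits vary with blood. Try this on your existing repeats.
- Make positioning reproducible. Use a simple head holder, lock zoom and working distance, flat-field, and register sessions on the vessels.
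- Take about 12 bands. Cover the baseline near 600 and 720, the 620 and 635 peaks, photoproducts near 670, and the 705 shoulder. That takes about six seconds and reduces bleaching. Subsample old cubes first to confirm that the edge survives.
- Bin 2 × 2 if the edge is noisy, before shortening exposures.

To find the remaining variation, take three cubes without moving the mouse and three with repositioning. A steady decline suggests bleaching, scatter while stationary suggests noise or lamp flicker, and extra scatter after moving points to geometry.

Check how the inherited script fits the background, since that matters most at the edge. Lamp light leaking through the blue filter can outweigh autofluorescence and make the background rise, so use a line free to slope either way and check residuals in normal brain. Keep the three-hour interval, photograph the window each session to catch clouding, and confirm the final outline against histology.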